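# Studying revertant T cells in LFA-1 deficiency

When culturing T cells from patients with αL (CD11a) deficiency, you might expect spontaneous revertants to grow at least as well as deficient cells. Instead, revertant memory T cells fail to proliferate with CD3/CD28 or phytohemagglutinin (PHA), although the evidence for this is anecdotal. Deficient cells proliferate normally with CD3/CD28.

In some patients, αL-positive cells make up roughly 1–3% of uncultured peripheral blood mononuclear cells (PBMCs), and all are memory T cells. Yet lines started with PHA and IL-2 and restimulated through CD3/CD28/CD2 have no detectable surface LFA-1, even from these patients. A negative line therefore does not exclude reversion.

One guess is that revertants are terminally differentiated and get diluted out, but they might instead be capable of dividing and fail because of low input, handling or unsuitable stimuli.

## What to do

1. **Start with uncultured PBMCs.** Set some aside before any expansion, stain for αL and T cell subset markers, and sequence *ITGAL* in the αL-positive cells without growing them. A distinct positive population carrying a restored allele or compensating mutation shows that the approach is working. Expect scarcity to limit functional assays.

2. **Check division before committing to a revertant line or abandoning one.** Label unsorted PBMCs with a division dye and stimulate them for five days. Stain for αL only on a day-0 aliquot and at harvest, so that bound antibody cannot affect growth. Compare division and absolute counts between αL-positive and αL-negative cells of the same subset (CD4, CD8 or γδ). Judge mainly by whether αL-positive cells divide, because activated naive cells acquire memory markers and distort memory-only comparisons.

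3. **For expandable, patient-matched LFA-1-positive cells, start with gene correction.** Repair the mutation in the deficient line using CRISPR-Cas9 and a donor template. Expect roughly 20–30% of cells to be αL-positive after four days, then sort and expand them. Restored ICAM-1 adhesion and migration confirm success. Whether these cells can stand in for natural revertants isn't established.

## Where this applies

The growth failure concerns natural *ITGAL*-revertant memory T cells under CD3/CD28 or PHA. Whether sorting, feeder cells, IL-7/IL-15 or γδ-specific stimuli allow them to grow isn't established, nor is whether the failure extends to other immune defects. Standard expansion remains right for deficient and gene-corrected cells.

## Decision

Always look for reversion in uncultured cells. If αL-positive cells divide in your check, try sorting and expanding them with feeder or cytokine support. If only deficient cells divide, use uncultured cells to characterize the reversion and gene-corrected cells to study restored LFA-1 function.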